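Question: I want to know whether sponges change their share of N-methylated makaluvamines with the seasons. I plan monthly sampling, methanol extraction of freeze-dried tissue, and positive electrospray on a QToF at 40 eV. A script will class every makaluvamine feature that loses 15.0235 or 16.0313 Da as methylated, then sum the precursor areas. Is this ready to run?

Best answer: Your script assumes that whatever comes out of a reactive step was already present going in. Such steps can build new forms, which then get credited to biology. In sequencing DNA repair fragments, some polymerases yield shortened copies, probably by priming internally, and the new ends look like real cuts made by the cell.

Your reactive step is collision with gas. Any methyl generated there moves an unmethylated compound into the methylated total, so a seasonal rise in that compound could read as increased methylation.

This does happen at 40 eV. Makaluvamine I has no methyl group but loses both •CH₃ and CH₄, apparently through core rearrangement, so rewrite the rule first. Require an extra CH₂ (14.0157 Da) in the precursor formula and in core-retaining fragments, such as 202.0975 against 188.0818, or a reference spectrum match. Allow for O-methyl, S-methyl and side-chain carbons, keep the labels putative, and leave loss-only features unassigned. Before processing the samples, confirm that the script sorts standards of makaluvamine I and N-methyl makaluvamine A correctly.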